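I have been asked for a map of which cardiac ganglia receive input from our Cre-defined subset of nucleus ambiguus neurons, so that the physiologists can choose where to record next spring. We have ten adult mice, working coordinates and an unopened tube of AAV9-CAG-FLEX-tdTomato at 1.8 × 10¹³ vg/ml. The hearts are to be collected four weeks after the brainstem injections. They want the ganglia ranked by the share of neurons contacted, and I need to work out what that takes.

First I will dilute the virus tenfold, 1 µl into 9 µl of cold sterile PBS, giving 1.8 × 10¹² vg/ml. The ranking needs mice that reach week four, and AAV in the ventrolateral medulla has been reported to cause sudden toxicity two to three weeks after injection. Neat stock could cost me the cohort long after everyone had recovered from surgery.

Cardiac neurons are scattered, so I will place 50 nl at three right-sided sites, about 300 µm apart rostrocaudally, pausing five minutes before each withdrawal. That totals 1.8 × 10¹² × 150 × 10⁻⁶ = 2.7 × 10⁸ vg.

No safe threshold is established, so a pilot must run the whole four weeks first. I will set humane endpoints, check weight, breathing and activity daily, and lower the dose if anyone declines late.

For counting, I will immunostain sections for tdTomato and PGP9.5 and quench with 0.1% Sudan Black. Faint fibers call for better staining first. Before ranking anything, I need expression in ChAT-positive ambiguus cells, with none in the dorsal motor vagal nucleus or Cre-negative controls.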